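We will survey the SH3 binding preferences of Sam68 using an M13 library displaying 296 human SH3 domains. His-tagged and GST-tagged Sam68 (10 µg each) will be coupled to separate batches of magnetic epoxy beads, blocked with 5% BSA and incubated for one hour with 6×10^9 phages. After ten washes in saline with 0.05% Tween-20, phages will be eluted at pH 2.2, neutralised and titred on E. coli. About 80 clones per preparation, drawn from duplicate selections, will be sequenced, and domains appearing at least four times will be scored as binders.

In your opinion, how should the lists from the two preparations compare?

Each domain starts with roughly 2×10^7 phages, while 10 µg of Sam68 is about 10^14 molecules. Even if only 1% is coupled and accessible, target outnumbers all phages over a hundredfold. Domains therefore barely compete, and recovery mainly reflects binding and survival through washing. Both preparations offer the same proline-rich motifs.

Phages might also stick to beads, BSA or GST. However, four hits in 80 requires about 15-fold enrichment over an even library. Nonspecific carryover after ten washes is roughly 10^-6 to 10^-5 of input, against perhaps 10^-3 or more for good binders, and is mostly indifferent to the displayed domain. Growth advantages cannot compound without amplification between rounds. Selections on GST-only and blocked beads would expose any exception.

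Sampling matters more. Random picking gives 0.27 hits per domain and only about 0.05 false calls across the library. Yet a true binder making up 5% of the eluate passes only about 57% of the time, compared with 96% for one making up 10%.

The lists should therefore largely agree, sharing the dominant binders, probably including Src-family domains such as Fyn, Src, Lyn and Yes. Rank order and domains near the cutoff will vary, which by itself is no evidence of a tag effect.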